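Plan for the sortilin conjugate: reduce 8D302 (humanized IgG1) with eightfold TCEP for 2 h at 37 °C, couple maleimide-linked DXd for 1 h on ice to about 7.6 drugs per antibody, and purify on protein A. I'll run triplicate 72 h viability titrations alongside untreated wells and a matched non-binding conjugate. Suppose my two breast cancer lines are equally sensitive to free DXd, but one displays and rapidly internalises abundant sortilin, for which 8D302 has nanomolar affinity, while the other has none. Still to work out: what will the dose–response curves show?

The shape of the curves depends on whether the conjugate still binds and whether uptake delivers enough DXd within 72 hours.

Loading 7.6 drugs means opening nearly all four interchain disulfides, which might seem to threaten binding. However, those cysteines lie away from the antigen-binding loops, the buried intradomain disulfides generally survive these conditions, and noncovalent contacts keep the chains paired. Affinity would have to fall by perhaps a hundredfold to erase the targeting window, whereas little change is expected from this standard chemistry.

Delivery can be estimated roughly. Internalising 100,000 antibodies brings in about 760,000 payload molecules, equivalent to 0.6 µM in a 2 pl cell. Free DXd typically acts at low nanomolar concentrations, so repeated uptake leaves a substantial margin for incomplete cleavage and escape of the permeable drug. Supply is also adequate: 100 µl of 1 nM conjugate contains about 60 billion antibodies, against roughly 500 million receptors on 5,000 such cells. Depletion should matter mainly at the bottom of the titration, while receptor saturation will limit further gains at the top.

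Timing is the tighter constraint. Uptake and lysosomal release take hours, but topoisomerase I poisoning mainly harms replicating cells, and death follows later. Two or three doublings should reveal a clear effect, although arrested cells may still contribute to the viability signal.

The sortilin-positive line should therefore give a sigmoidal fall in viability, with a midpoint roughly in the subnanomolar to low nanomolar range and possibly a plateau above zero. The negative line, and both lines given the non-binding conjugate, should stay near untreated values over that range, declining only at around 100 nM or above through nonspecific uptake and traces of free payload. That separation would indicate sortilin-dependent killing.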